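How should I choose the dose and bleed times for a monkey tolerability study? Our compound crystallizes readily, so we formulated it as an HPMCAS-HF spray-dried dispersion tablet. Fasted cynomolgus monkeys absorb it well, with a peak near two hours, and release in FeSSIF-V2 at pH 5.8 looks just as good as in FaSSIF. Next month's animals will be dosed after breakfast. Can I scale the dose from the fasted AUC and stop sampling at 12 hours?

The usual approach is to carry fasted exposure over when fed dissolution looks good, but your evidence covers only pH 5.8. A fed cynomolgus intestine reportedly spans about pH 5–6. At the lower end, HF barely dissolves, and the drug can crystallize inside the wet matrix. Your dose could fall short, and your last bleed could precede the peak.

Before fixing either, prepare otherwise identical FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0. Measure crystalline solubility, Cs, in each. Run tablets and a crystalline control in triplicate for five hours at 75 rpm, loading at least twice Cs. Divide dissolved concentration by Cs, and examine the residues by powder X-ray diffraction.

If that ratio stays near or below 1 at pH 5.0–5.5 while the control is insensitive to pH, plan for possibly lower, much later exposure. Crystals strengthen the warning, since higher pH downstream may not restore supersaturation.

The evidence is too thin to supply a dose correction. Get that from a fed/fasted crossover including the control, sampling to 48 hours with several bleeds between 8 and 24.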